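An antibody fragment tagged with a cell-penetrating peptide can stick to cells that supposedly lack its receptor. Excess untagged fragment removes some of that signal, possibly by competing for nonspecific contacts. Counting everything displaced as receptor binding can therefore overestimate it, and the drop on receptor-negative cells must be discounted.

Assays of autophagy, or cellular self-digestion, need similar care. A drug halts digestion, and accumulating fluorescent spots are counted. Prolonged treatment can alter counts in mutants with no autophagy, perhaps through side effects. In either assay, a blocker's wider activity is exposed by applying it where it should do nothing.

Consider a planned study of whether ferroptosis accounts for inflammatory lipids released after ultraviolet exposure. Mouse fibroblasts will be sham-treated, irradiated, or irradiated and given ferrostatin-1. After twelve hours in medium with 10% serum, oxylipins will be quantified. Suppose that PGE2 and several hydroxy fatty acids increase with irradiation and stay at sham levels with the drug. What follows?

The blocker appears only alongside the stimulus, so any action on background production is merged with its intended one. Unirradiated cells answer to the receptor-negative cells and the mutants, and they can respond: ferrostatin-1 can diminish their prostaglandin release, possibly because basal synthesis relies on lipid peroxides. Ultraviolet light might thus multiply PGE2 just as strongly from a lower starting point, with ferroptosis wrongly held responsible.

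Recovery to sham levels does not establish dependence. Add sham cells given ferrostatin-1 and measure rescue from that baseline. Unlike the binding correction, this comparison uses ratios, because suppression may scale all production. Test the irradiation-by-inhibitor interaction by two-way ANOVA on log concentrations, looking for a fold increase that clearly falls to about one.

The hydroxy fatty acids may simply be medium components that dying cells no longer consume. Incubate cell-free medium for the same twelve hours, and claim release only where irradiated cultures surpass both it and the shams.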